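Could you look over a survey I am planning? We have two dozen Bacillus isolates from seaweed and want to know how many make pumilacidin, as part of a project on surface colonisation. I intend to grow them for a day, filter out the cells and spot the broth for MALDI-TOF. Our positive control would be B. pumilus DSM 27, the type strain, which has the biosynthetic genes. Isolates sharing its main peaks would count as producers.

A broth spectrum shows what a particular strain makes and releases into the liquid. With these bacteria that commonly includes the siderophore bacillibactin, at m/z 883.4, 905.4 and 921.4, whether or not there is any lipopeptide. Pumilacidins register only weakly there and are seen mainly in extracts of the cell surface. DSM 27, despite its genes, shows no pumilacidin in either fraction. Your scoring could therefore count siderophore matches as hits while the best evidence of real producers stays on the filter.

The first two changes below matter most.

1. Get a control strain whose pumilacidin has been chemically identified, and grow it in every batch with your isolates and DSM 27.

2. Keep the cells. Use tryptic soy or Landy medium at 30°C, and collect pellet and supernatant from each flask at 24 hours and again at 72.

3. Suspend a loopful of cells in 50 μl of 50% acetonitrile with 0.1% trifluoroacetic acid. Vortex for 15 minutes, spin, and retain the liquid.

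4. Spot extracts and culture supernatants separately with cyano-hydroxycinnamic acid. Collect m/z 400–3500 in positive reflector mode.

5. Inspect the producer's extract first. If pumilacidin is missing there, sort out the culture or preparation before scoring any negatives.

6. Assign each isolate's peaks from its own spectra and verify them by fragmentation. If the control works and an isolate lacks the peaks at both times, report pumilacidin as not detected under these conditions.

Missing peaks in DSM 27 are no reason to alter a working extraction or throw out the stock. Check its species by protein fingerprinting and list only what it shows. Then run the survey on surface extracts, with the verified producer as your positive control.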